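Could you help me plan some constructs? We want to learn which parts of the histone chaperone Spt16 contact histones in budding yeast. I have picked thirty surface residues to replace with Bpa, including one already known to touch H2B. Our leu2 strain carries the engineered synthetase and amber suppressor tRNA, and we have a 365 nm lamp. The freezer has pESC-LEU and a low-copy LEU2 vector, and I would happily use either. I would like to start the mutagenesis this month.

Start by reading the sequence upstream of LEU2 in both vectors, whatever their maps show. In pESC-LEU, a leucine tRNA gene begins 463 nucleotides before the start codon and is reported to strongly inhibit Bpa incorporation. Cloning straight into it risks weakening all thirty experiments. Interference on low-copy vectors is plausible but untested, and you could check by comparing one mutant with and without the gene. A vector lacking it needs no repair.

For pESC-LEU, proceed in this order.

1. Confirm that HpaI and SfoI cut only within the tRNA gene. Digest with both, purify the backbone, and ligate its blunt ends.
2. Verify the deletion by sequencing, and make sure transformants grow without leucine.
3. Swap the galactose promoters for SPT16 with its native promoter, a C-terminal triple FLAG tag, and a non-amber stop.
4. Make a few single-amber mutants, including your H2B contact, and check that full-length protein depends on adding 0.5 mM Bpa.

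Build the rest once that contact gives a shift requiring both Bpa and light.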